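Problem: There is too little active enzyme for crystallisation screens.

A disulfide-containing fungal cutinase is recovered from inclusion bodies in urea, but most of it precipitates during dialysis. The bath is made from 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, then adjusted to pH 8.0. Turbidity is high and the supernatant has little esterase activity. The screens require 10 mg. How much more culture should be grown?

Action: Check the refolding pH before scaling up, because the final acid addition may be costing you enzyme. Arginine free base lifts this buffer to roughly pH 10–10.5, which can itself discourage aggregation.

1. Set the phosphate and salt to pH 8.0 first. Add 8.71 g/L arginine free base, record the pH cold and leave it uncorrected.
2. Bring separate portions to pH 9 and pH 8 with HCl.
3. Dilute the reduced protein in stages to 0.5 mg/mL or less. Dialyse a small bag in each of the three cold baths for 16 hours, then in fresh buffer for 6–12 hours.
4. Centrifuge, assay at one pH and select the greatest total activity. Check for oligomers on a non-reducing gel.
5. Transfer an aliquot into the buffer intended for crystallisation. Divide 10 mg by the yield per litre of culture that survives this exchange and final purification to obtain the culture volume.

Limits: Evidence for the benefit is qualitative and comes from one protein, so let your comparison decide. Use fresh urea and keep alkaline exposure short. Avoid it if the enzyme is alkali-sensitive or has an isoelectric point near 10.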